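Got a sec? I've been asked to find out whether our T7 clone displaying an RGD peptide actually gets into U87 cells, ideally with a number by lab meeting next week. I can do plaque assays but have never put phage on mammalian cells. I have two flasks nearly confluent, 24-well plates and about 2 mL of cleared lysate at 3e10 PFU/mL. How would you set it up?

I'd run an acid wash protection assay, comparing your clone with T7 lacking the peptide. Seed 1e5 cells per well a day ahead, on poly-D-lysine because U87 lift easily. Use triplicates for each phage at 37 °C and 4 °C, where binding continues but uptake largely stops. Include cell-free wells, no-phage wells and spares for counting.

Add 1e9 PFU (33 µL of yours) in 300 µL serum-free medium with 1% BSA for one hour. Cleared lysate is fine for a first pass if both phages are prepared alike. On ice, wash four times with PBS containing calcium and magnesium, strip three times for two minutes with 0.1 M glycine, 150 mM NaCl, pH 2.5, then rinse with PBS. Lyse in 200 µL of 1% Triton X-100 in SM buffer and titer from neat to 1e-4 on your usual host, along with the last rinse and input. Acid can leave surface phage, so also titer matched cells resuspended without lysis and subtract that count, which should be small.

Beforehand, check that free phage survives your lysis buffer and is killed by the acid. If it survives the acid, trypsinize and wash the cells well before lysis, since trypsin may not kill it. If acid damages the cells or unlysed counts stay high, try displacing the phage with repeated incubations in excess soluble RGD. This may not work for your clone and can lift cells, so check that 4 °C wells stay attached and strip to background.

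Report protected PFU per cell and fold over control. Recovery well above both control phage and 4 °C wells supports entry, though it counts only phage that remain infectious. Keep one flask for a repeat, adding free RGD competitor before the phage to test integrin dependence.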